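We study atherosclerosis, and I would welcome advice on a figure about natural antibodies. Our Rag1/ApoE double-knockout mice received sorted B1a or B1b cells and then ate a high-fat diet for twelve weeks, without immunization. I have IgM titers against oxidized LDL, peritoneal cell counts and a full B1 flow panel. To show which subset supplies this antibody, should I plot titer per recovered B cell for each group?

Your antibody was secreted by whichever cells established themselves, and B1a recipients can end up carrying B1b cells too. Your denominator merges them, potentially hiding a difference. Instead, divide each animal's B1 gate by CD5 and calculate both counts as viable lavage cells times the subset's proportion of viable events. Plot titer against each count and against total B1, which reflects engraftment. Look for a subset that predicts titer best within both groups. Evidence for drift is modest and differs across labs, so check your recipients, and do not assume B1b dominates this specificity.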